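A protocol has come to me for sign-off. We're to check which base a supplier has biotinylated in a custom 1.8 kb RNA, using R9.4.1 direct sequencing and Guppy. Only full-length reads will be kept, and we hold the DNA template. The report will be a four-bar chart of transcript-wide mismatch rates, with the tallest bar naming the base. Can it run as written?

Degradation in transit comes to mind first, but the full-length filter keeps fragments out of the chart. What bothers me more is treating the place where a measurement fails as the place where the sample changed. An instrument that senses a stretch at a time may fail at the weakest point in that stretch.

For this pore and caller, U starts with the tallest bar. It can also grow most when the biotin is on C, probably because marginal U calls share the pore with the modified residue. We could reject correctly made C-labelled RNA as U-labelled.

I'll send back an amendment. We should transcribe three independent unmodified batches, compute mismatches / (matches + mismatches) per position, and take each control value from the supplier's value. After dropping poorly covered sites, we'll compare the highest 5%, about 90 positions, with the lowest 5% and with overall composition. We'll report an enriched base only if it persists at other cutoffs and disappears in control-against-control rankings.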